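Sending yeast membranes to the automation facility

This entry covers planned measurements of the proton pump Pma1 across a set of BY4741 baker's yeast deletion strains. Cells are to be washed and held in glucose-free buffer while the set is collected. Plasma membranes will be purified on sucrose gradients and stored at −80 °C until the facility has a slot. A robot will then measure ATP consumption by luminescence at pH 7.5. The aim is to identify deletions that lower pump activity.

1. Test the handling before collecting the set. In crude membranes of another strain, AD1-8u-, an hour's starvation in ice-cold water plus storage at −20 °C makes Pma1 undetectable at pH 7.5. That result isn't established for this strain, buffer, purification or freezer, but a similar loss would leave you ranking background.

2. Split one parental culture between immediate harvest and the planned buffer hold. Assay each preparation unfrozen and again after the intended storage. These four samples show which step, if either, costs activity.

3. Run replicates with no inhibitor, 400 µM vanadate, 40 µM oligomycin, and both, including the inhibitors in the ATP standards. Estimate Pma1 as ATP consumption with oligomycin minus consumption with both, because vanadate alone is not specific. Treat differences within replicate scatter as undetectable.

4. Compare each sample with the fresh, unstarved one. If activity holds, keep the routine and book the robot. If it falls, remove the responsible step, or make that step identical for every strain if ample signal remains.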